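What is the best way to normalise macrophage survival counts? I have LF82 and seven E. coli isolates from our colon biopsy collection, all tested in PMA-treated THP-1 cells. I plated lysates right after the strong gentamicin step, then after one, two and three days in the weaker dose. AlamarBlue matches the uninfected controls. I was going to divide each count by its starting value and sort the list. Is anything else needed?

Your colonies come from bacteria that were both alive and still inside a cell at harvest. Any that came out alive earlier were killed by the drug, so they score exactly like bacteria the macrophages destroyed. AlamarBlue won't warn you, as a well can look healthy while occasional dying cells throw out their contents. The effect compounds: steady losses of a tenth versus a hundredth every two hours would separate otherwise equal isolates about threefold in a day.

Keep your baseline count, L0, and your separate wells for each day, but change how you finish. With two hours to go, wash two or more times and replace the medium with some containing no antibiotic. Spread the last wash on agar to check that it is clean. When time is up, recover the whole supernatant first and plate it, pelleting it if numbers are low. Call that S. Then lyse those same cells and plate them for L.

Pilot the timing for all eight strains, because offspring of released bacteria would count as extra release. Growth within two hours is possible, though unproven under these conditions, and a flat optical density trace can't exclude it. Take serial colony counts from macrophage-free supernatant, or look for dividing cells in your medium under a microscope. If you find growth, use a briefer window. Twenty minutes may be enough, provided you still detect release. Don't go drug-free overnight.

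Now sort by retention, L/L0, and add columns for release, S/(S+L), and total recovery, (S+L)/L0. A bottom-ranked isolate with little release fits clearance, but one with heavy release can't be called a poor survivor. Even total recovery omits everything lost before the window, so getting the same order from it doesn't rule out bias. Use several windows before estimating overall loss, and film the cells if you can, since detached macrophages also contribute to S.

How much of a survival gap release explains is still uncertain. If yours is uniformly low on every day, your original sorting will do.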